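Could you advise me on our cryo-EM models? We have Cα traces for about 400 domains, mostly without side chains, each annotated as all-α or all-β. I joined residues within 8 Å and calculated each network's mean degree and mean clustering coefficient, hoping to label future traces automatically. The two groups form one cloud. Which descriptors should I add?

Vary the distance cutoff before adding anything. Rebuild from 5.0 to 8.5 Å, keeping chain neighbours and stepping finely between 5 and 6 Å. At 8 Å both folds are full of triangles, whereas near 5.5 Å mainly helices form them, so your existing averages should separate. By 5.0 Å little but backbone survives. Fit a logistic regression on both averages at each distance, choose using training domains, and test on unseen families. Report the width of the working range. The support comes from high-resolution crystal structures, so that test matters for your traces.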